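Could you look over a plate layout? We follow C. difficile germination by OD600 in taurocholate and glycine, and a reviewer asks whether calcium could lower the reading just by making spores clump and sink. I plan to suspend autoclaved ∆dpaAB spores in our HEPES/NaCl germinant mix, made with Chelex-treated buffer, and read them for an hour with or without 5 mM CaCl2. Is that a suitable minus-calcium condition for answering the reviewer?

Yes, use it. Stripping calcium misleads when spores have to germinate, because they appear to need low-micromolar calcium, probably as a cofactor, well below co-germinant levels. Such experiments need untreated buffer and a separate EGTA titration with matched add-back.

Your spores are autoclaved and you are measuring settling, so there is no germination for depletion to block. Split one suspension, add CaCl2 to half and the same volume of water to the rest, and match pH and shaking. Compare replicate curves, then look for clumps under the microscope.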